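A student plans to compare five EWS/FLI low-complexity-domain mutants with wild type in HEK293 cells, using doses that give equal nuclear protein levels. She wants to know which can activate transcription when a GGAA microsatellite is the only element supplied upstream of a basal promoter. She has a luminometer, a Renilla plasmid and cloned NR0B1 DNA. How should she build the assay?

Unstable mutants are the obvious concern, but her protein levels are matched.

The design she needs would take a DNA element out of its surroundings, which understates activity whenever the behaviour of interest relies on those surroundings. Similarly, trimers of the synaptic protein gephyrin form no stable complex with their partner collybistin in plain buffer, yet do with brain lipids. An EWS mutant can likewise fail on an isolated repeat while working well on the native promoter.

To mislead her, however, that gap would have to separate her assay from her question. She is asking whether the repeat suffices, so a mutant that needs more DNA is correctly scored as a no.

She should clone the repeat alone before a basal promoter driving firefly luciferase. Including wild type, empty vector and an EWS-domain deletion, she divides each firefly/Renilla ratio by the empty-vector ratio. The repeat suffices for mutants that reproducibly exceed the deletion's range.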